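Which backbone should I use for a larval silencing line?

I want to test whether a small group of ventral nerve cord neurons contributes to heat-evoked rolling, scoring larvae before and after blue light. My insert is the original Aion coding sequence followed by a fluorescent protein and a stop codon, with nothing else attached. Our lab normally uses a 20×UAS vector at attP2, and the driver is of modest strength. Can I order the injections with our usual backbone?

Yes, go ahead with 20×UAS. The reason to start weaker arises when an opsin carries added membrane-trafficking and ER-export signals. These deliver it to the surface so efficiently that strong expression can overshoot and disturb behaviour before illumination. Your insert has only the original channel and a fluorescent tag, so that reason does not apply, and cutting expression could leave you with inadequate silencing. Make the line as planned, rear the larvae in darkness on retinal, and include the ordinary parental and no-retinal controls when you measure rolling before and after light.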